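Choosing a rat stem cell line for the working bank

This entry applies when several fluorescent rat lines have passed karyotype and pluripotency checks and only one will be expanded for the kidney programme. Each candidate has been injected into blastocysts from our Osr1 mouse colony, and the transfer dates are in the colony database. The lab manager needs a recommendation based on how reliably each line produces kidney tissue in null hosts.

1. Schedule every harvest for E13.5. Kidneys form only at approximately 30–40% rat cells in the tail or more, and those embryos are thought not to last beyond E14.5. A later comparison could make the best line look useless.
2. Enter viability, host genotype and kidney number for all embryos. Anatomy cannot replace genotyping, because non-null chimeras sometimes lack kidneys.
3. Measure each tail's fluorescent fraction by flow cytometry and plot kidney number against it for each line and genotype. The expected threshold is based on few lines, so locate it afresh.
4. Divide nulls with kidneys by live null chimeras, separately above and below the threshold. A pooled rate confuses low contribution with inability to form kidneys.
5. Maintain some kidneys on filters in DMEM with 10% serum for five to seven days, and stain for WT1, PAX2 and LTL. This tests differentiation without requiring the embryo to survive.
6. Favour the line that most often reaches the threshold and yields differentiating kidneys. Mark lines that never reach it as unresolved for kidney-forming ability.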